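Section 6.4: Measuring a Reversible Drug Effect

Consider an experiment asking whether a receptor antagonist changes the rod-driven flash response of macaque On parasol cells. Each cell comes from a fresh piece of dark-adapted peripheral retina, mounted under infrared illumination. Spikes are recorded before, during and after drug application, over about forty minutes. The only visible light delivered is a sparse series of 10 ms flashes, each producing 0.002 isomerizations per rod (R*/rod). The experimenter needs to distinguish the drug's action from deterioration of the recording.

The natural first move is to compare dark responses after washout with those at the start. That comparison becomes unreliable when adapting backgrounds intervene. Weak responses are suppressed in darkness by a circuit nonlinearity that appears to ease after exposure, so later dark gain can be inflated. Such experiments need their dark data collected first and their stability followed on a background near 0.05 R*/rod/s.

Here, however, the tissue never sees a background, either during this recording or during work on an earlier cell. Flash strength is also constant, so every block probes the same stimulus level. The ordinary comparison is appropriate, and it proceeds as follows.

1. Confirm sensitivity. A sensitive peripheral On parasol cell fires roughly four or five spikes to a flash of about this strength.
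2. Record several control blocks in darkness, holding temperature, perfusion and flash timing steady. Check that the response is level before continuing.
3. Apply the antagonist, wait for the response to plateau, and record the same number of blocks.
4. Wash out the drug, wait for a new plateau, and record again.
5. For each trial, count spikes in a fixed response window and subtract the count expected from the preflash firing rate. Divide by flash strength to obtain gain.
6. Calculate the mean and standard error for each block, and compare washout with control. Agreement within that uncertainty supports a stable recording. A lasting difference could reflect either drift or incomplete washout, and vehicle-only recordings of equal duration help to separate them.
7. For stable cells, divide gain in the drug by the average of control and washout gain, and summarize this ratio across cells.

Report the flash strength with the result, because dark responses do not scale linearly and the ratio may differ at other strengths.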